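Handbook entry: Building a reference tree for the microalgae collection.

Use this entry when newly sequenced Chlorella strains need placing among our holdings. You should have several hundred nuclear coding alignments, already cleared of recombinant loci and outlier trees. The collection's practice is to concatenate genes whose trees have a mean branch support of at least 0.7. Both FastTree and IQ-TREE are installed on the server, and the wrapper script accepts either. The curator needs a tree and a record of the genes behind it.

A hurried run with FastTree could label nearly every gene informative while filtering out almost nothing. Its SH-like supports sit well above IQ-TREE's SH-aLRT supports, even after rescaling. Among close relatives, a cutoff that drops about half the genes under IQ-TREE may drop very few under FastTree.

1. Choose IQ-TREE, because the 0.7 rule suits its scores. Run `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, giving each gene one core. Book roughly five times the FastTree running time, and limit candidate models with `-mset` if necessary.

2. Add up each tree's internal supports, divide by their number, and divide again by 100. Include zeros, or unresolved genes will look better than they are. Begin with a cutoff of 0.7–0.75.

3. If you must use FastTree, give it its own cutoff. Run `FastTree -nt -gtr -gamma` from a double-precision build, which handles very short branches better. Score about 50 representative genes with both programs and pick the FastTree value, probably a higher one, that best reproduces IQ-TREE's choices. This procedure has not been validated, so confirm it on separate genes. Abandon it if the rankings differ greatly, since no threshold can repair a different ordering.

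4. Examine a histogram of scores and the share retained, because an ineffective filter raises no error. If FastTree passes almost everything, rescore a sample in IQ-TREE. This also reveals the gap for our algae, which may differ from that in other groups.

5. Analyze the concatenation in IQ-TREE with model selection and several independent searches, since one search can stall on a local optimum.

6. Compare the result with a tree from all screened genes, as filtering is not proven to improve accuracy. Nearly identical gene sets make agreement uninformative.

7. Give the curator the program, model, cutoff and share retained. The cutoff cannot be interpreted alone.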